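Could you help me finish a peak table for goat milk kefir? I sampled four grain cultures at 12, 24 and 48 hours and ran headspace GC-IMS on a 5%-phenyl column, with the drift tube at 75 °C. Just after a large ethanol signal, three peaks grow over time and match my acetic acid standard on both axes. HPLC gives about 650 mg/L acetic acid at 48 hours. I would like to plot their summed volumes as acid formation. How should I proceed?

These peaks arise when volatiles leave the column and form ions, including clusters, so one compound can give several spots and different compounds can share positions. Ethyl acetate and diacetyl from kefir can together mimic three acid peaks, while the acid may be invisible even near 700 mg/L. Findings differ among labs, so test your instrument before summing anything.

1. Run acetic acid, ethyl acetate, diacetyl and ethanol individually to map overlaps.

2. Most importantly, measure a low-yeast fermented goat milk with at least 650 mg/L assayed acetic acid, or spike your kefir at matched pH. If the peaks neither appear nor grow, the acid is an unlikely source.

3. In that case, tentatively relabel only peaks matching your aroma standards, note the overlap, and plot the HPLC values.

4. Cross-check by GC-MS if available, including m/z 43 and 45.

5. If diacetyl overlaps, try a polar column or, hardware permitting, a drift tube near 120 °C. Heating may not improve sensitivity. Rerun the standards and confirm separation in ethanol-rich kefir, checking ethyl acetate separately.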